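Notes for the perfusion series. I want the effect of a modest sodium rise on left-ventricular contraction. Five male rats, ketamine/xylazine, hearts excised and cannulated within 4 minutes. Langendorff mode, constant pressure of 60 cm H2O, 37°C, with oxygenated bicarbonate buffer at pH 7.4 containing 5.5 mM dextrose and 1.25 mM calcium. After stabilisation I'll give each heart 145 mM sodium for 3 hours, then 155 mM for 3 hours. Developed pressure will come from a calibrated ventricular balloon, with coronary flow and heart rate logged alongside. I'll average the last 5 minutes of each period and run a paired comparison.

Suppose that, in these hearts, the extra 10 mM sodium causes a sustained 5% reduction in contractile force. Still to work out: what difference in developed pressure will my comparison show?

The comparison will probably show a fall much larger than 5%, very roughly 20–30%, and most of it will be unrelated to sodium.

The two readings come at about 3 and 6 hours, with high sodium always second. A heart perfused with protein-free, glucose-only buffer becomes oedematous and weakens, typically losing something like 5–10% of its developed pressure per hour, often faster late on. Three more hours therefore costs roughly 15–25% or more, in the same direction as the true effect. From 100 mmHg at the first reading, I might see 75–85 mmHg with no sodium change and about 70–80 mmHg with it. Pairing removes differences between hearts but leaves this shared decline intact, and logging flow and rate cannot separate the two causes.

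I should shorten the periods to about 15–20 minutes, since sodium's effect on calcium handling develops within minutes, and run 145, 155, then 145 mM, comparing the middle reading with the mean of the other two. If the 3-hour exposure is essential, I need time-matched hearts kept at 145 mM throughout, and probably many more than five per group.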